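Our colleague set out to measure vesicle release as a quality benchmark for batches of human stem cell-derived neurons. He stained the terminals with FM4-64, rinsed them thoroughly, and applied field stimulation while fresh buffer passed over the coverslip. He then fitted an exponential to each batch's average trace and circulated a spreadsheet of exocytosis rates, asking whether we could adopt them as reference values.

These numbers describe dye loss, and they may understate exocytosis. A vesicle can fuse and be recovered before its FM4-64 has left the membrane, and moving buffer does not ensure otherwise. A batch that retains more dye per fusion could therefore fail the benchmark despite releasing normally.

The main revision is to include Advasep-7 or Captisol throughout stimulation, so that these β-cyclodextrins capture newly exposed dye. He should begin at roughly 1 mM, add it from the rinse onward, and include glutamate receptor blockers.

Support for this comes from hippocampal cultures and is not consistent across groups, so he must validate it in human neurons. Within one batch, he should measure FM4-64 loss with and without the scavenger, then substitute FM2-10 with the scavenger present. That dye leaves membranes far sooner, so any further acceleration means clearance still needs work.

Once the dyes agree, he can subtract the signal left after exhaustive stimulation and fit an exponential wherever fractional loss stays constant. The reference values should come entirely from the new recordings.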